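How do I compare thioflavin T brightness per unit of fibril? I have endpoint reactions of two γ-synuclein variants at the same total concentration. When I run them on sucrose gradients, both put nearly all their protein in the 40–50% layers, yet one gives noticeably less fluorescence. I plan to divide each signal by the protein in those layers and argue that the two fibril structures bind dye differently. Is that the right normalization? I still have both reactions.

Normalize to the protein that pellets in plain buffer. Dense synuclein oligomers can travel into 50% sucrose alongside fibrils, so your dimmer sample might simply contain fewer fibrils.

Resuspend each reaction without sonication, set some aside, and spin the remainder without sucrose at 100,000g for 30 minutes. Dense oligomers stay up under these conditions. With s as the ratio of supernatant to unspun concentration, fibril concentration equals total concentration × (1 − s). Subtract the supernatant's fluorescence from the whole reaction's, at matching dilutions, and divide by that value.

To learn what stayed soluble, put the supernatant straight onto 10–50% sucrose at 113,000g for 4 hours. If m is the proportion of recovered protein migrating like fresh monomer, monomer makes up sm of the reaction and oligomer makes up s(1 − m).

Check by microscopy that the pellet is fibrillar and the new bottom fraction is not, lengthening the first spin if needed. This overlap is known mainly from one variant, so test both of yours. A brightness difference that survives is worth pursuing structurally.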